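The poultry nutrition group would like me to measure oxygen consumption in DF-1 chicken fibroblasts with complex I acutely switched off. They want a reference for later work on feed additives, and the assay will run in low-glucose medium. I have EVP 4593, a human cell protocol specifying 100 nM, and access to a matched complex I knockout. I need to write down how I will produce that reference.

Above all, I must find the lowest dose that abolishes maximal respiration in these fibroblasts, in this medium. Copying 100 nM could give the group a partly inhibited reference, and all their later comparisons would inherit the error.

What I know comes from mammalian cancer lines. B16-F10 needs roughly double the EVP 4593 that SKOV3 and HCT116 do, and roughly twenty times the BAY 87-2243. The modest gap for my compound is no promise about bird cells or restricted nutrients, so 100 nM is just the middle of my range.

I'll optimize FCCP on its own, then set out inhibitor doses on both sides of that midpoint. DMSO will be identical throughout and capped at 0.1%. Each run will go from basal readings to inhibitor, oligomycin, FCCP, and lastly rotenone with antimycin A. I'm looking for the first dose at which FCCP can no longer lift consumption above the final background. A flat basal trace alone won't satisfy me.

Why not add a huge excess and be done? EVP 4593 has other actions, and at 20 µM it slows B16-F10 cells that have no complex I. Yet BAY 87-2243 spares those cells at that very concentration, so I can't judge specificity from the number.

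I'll therefore give parental and knockout fibroblasts my chosen dose or vehicle and compare growth after 72 hours. For this part I'll use high-glucose medium with pyruvate and uridine, which supports cells without complex I. I want slowing in the parent only, remembering that side effects with no growth cost will go unseen.

Then I'll measure ATP synthesis in permeabilized cells. It should plunge with pyruvate/malate as fuel and carry on with succinate.

Should the knockout slow too, I'll revisit the dose or titrate another inhibitor. I'll hand over the reference only when one treatment passes all three tests.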